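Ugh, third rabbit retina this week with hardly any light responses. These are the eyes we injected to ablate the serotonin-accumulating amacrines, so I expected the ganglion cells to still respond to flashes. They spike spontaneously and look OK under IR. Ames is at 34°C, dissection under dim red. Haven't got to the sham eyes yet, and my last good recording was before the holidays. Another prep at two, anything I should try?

Run a sham or untreated eye at two if you can. With no good recording since the holidays, my first suspect is the rig or solutions, and another lesioned eye won't separate those from the injection. Before then, I'd check these in order:

1. Confirm that the flash reaches the tissue. Run the actual protocol with a photodiode or your phone camera at the chamber, checking the shutter, filters, port selector, focus and trigger timing. Look for new stray light too, including a missing IR filter.

2. Make fresh Ames with 1.9 g/L bicarbonate, confirm that the tank is carbogen, and check for pH 7.4 and about 280 to 290 mOsm after bubbling. Measure flow, aiming for 5 to 6 mL/min, since synaptic transmission fails before spiking does. Replace any tubing that sat wet or carried blockers.

3. Protect the photoreceptors. Dark adapt for at least an hour, keep the red light indirect, and get the opened eye into oxygenated Ames within a few minutes. Keep one piece attached to the pigment epithelium so it can regenerate pigment, and let the tissue settle for 30 minutes.

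4. Consider damage from the injection. Toxin, vehicle or pressure could injure the outer retina while leaving ganglion cells looking healthy. Focus down to check the outer segments, and try a piece far from the injection site.

Start with dim, full-field, one-second flashes and work up over several log units. If nothing responds, record a transretinal ERG if your rig allows. No a-wave points to the stimulus or photoreceptors, an a-wave alone to bipolar transmission or poor perfusion, and both waves to the inner retina.

If the sham responds and treated tissue doesn't under the same conditions, lower the toxin dose next round. If both fail, hold the remaining lesioned animals until normal retina works. Either way, fix today's leftovers for sections so you can check the outer layers.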